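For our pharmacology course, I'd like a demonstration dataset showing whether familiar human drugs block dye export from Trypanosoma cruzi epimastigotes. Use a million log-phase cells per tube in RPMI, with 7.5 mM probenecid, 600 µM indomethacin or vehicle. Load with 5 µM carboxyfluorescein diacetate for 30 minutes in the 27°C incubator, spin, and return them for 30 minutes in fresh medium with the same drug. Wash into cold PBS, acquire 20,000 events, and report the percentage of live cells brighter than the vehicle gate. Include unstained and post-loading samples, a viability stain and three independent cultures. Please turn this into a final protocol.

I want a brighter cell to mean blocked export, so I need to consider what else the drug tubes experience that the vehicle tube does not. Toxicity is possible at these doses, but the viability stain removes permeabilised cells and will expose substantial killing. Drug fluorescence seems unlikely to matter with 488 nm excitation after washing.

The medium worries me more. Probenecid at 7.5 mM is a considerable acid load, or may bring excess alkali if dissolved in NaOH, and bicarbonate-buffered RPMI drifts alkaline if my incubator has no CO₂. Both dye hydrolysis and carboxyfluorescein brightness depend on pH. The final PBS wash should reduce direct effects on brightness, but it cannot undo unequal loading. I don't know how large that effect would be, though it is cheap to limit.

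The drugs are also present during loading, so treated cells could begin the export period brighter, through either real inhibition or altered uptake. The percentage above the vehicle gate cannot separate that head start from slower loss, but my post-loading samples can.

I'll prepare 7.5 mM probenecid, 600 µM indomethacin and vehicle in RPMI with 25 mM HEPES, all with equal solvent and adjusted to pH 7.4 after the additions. That guards against a false positive, but if the drugs appeared to do nothing, could I believe it? Treated cells stand out only if vehicle cells export plenty of dye in the time allowed. The cultures grow at 27°C, which need not be where export is easiest to see. Transport usually speeds up with warmth, and this species also lives in mammals, so an hour at 37°C is reasonable to try. Loading and leakage could change too, so I'll compare both temperatures directly.

I'll split each of three cultures between 27°C and 37°C, loading a million cells per tube with 5 µM dye for 30 minutes in each treatment. After reserving post-loading aliquots on ice, I'll spin and allow 30 minutes in matching dye-free medium at the same temperature. I'll wash into cold PBS, stain for viability, watching for heat damage, and acquire 20,000 events alongside unstained cells. For each temperature, I'll report the percentage of live cells above its own vehicle's 95th percentile.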